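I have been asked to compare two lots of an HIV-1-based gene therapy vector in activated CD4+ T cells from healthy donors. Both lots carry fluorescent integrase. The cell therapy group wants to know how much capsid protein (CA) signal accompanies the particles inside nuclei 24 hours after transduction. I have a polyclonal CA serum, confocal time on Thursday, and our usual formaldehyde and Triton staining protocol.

That protocol could make both lots look uncoated. Host CPSF6 covers nuclear capsids and keeps even polyclonal antibodies off them. In HeLa-derived cells I could either displace it with PF74 or extract with methanol, but in these T cells I need both. Nobody knows why. The evidence covers only SupT1 and activated primary CD4+ cells, so any later macrophage work will need separate validation.

My procedure will be as follows.

1. At 22 hours, I will give live cells 15 µM PF74 or DMSO for 2 hours at 37°C.
2. I will attach them to coated glass with the drug still present, fix in 4% formaldehyde for 15 minutes, and wash.
3. I will extract in ice-cold methanol for 10 minutes, then wash in PBS, block and stain.
4. I will segment spots in three dimensions on integrase, so that those without CA signal still count.
5. I will divide each spot's mean CA intensity by the average for glass-bound particles in the identically stained DMSO sample.

First, though, I need a pilot with neither treatment, each alone, and both. The integrase label must survive methanol, and PF74 should clear CPSF6 from nuclear spots without changing extranuclear CA intensity. CPSF6 loss alone will not prove that the serum can bind.

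PF74 can also open capsids, expose vector DNA and move complexes out of nuclear speckles. I will therefore test shorter pulses and keep the shortest that works. Labs disagree on whether it makes spots vanish, so I will compare counts per nucleus with DMSO. Any measurements of location, integrity, DNA exposure or native CPSF6 binding get their own PF74-free samples.

I expect ratios near 0.5 at the nuclear envelope, since only half a virion's CA forms the capsid. Nuclear spots may exceed 1 because capsids cluster, so my report cannot equate brightness with CA per capsid or intactness.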